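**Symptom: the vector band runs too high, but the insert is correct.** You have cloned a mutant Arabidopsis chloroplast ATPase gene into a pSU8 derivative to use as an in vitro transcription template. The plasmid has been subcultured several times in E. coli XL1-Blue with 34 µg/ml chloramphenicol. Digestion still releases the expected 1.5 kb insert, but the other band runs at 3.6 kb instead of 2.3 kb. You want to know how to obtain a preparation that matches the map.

**Likely cause.** XL1-Blue carries IS10, a 1.3 kb mobile element. When an insert burdens the cells, routine chloramphenicol doses can select plasmids with IS10 about 50 bp before the cat start codon, where it probably boosts resistance. Insert sequencing misses this, and adding more antibiotic should favour it.

**Confirmation.** Digest the current and original DNA side by side with enzymes that do not cut IS10. Two backbone bands 1.3 kb apart indicate a mixture. Amplify across the cat promoter and sequence the product, looking for IS10 flanked by a 9 bp duplication.

**Remedy.** Restart from an unaffected clone, using about 10 µg/ml chloramphenicol in both plates and broth from transformation onwards. Check that untransformed cells cannot grow, and raise the dose only as far as necessary. Keep subcultures few, consider a verified IS10-free host, and size both fragments in each new preparation.

**Limits.** Dose evidence is thin, and applying it to this plant gene is an extrapolation. To check, passage cultures at 10 and 40 µg/ml and compare daily digests.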